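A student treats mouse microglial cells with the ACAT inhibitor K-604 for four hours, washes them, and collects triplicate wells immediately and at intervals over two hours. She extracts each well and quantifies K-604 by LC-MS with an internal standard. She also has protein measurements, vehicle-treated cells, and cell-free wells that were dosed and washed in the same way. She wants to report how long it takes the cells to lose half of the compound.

**1. Most people would first normalize to protein and fit a decay curve. Is that appropriate?**

Yes. She should subtract the drug recovered from cell-free wells, divide by protein, and express each value as a percentage of the amount present immediately after washing. Vehicle extracts will reveal any interfering signal.

**2. When does an ACAT washout need a different assay, and does hers?**

It does when oleate labeling in living cells is used to infer enzyme recovery. Cholesterol gathers near the inhibited enzyme and then pushes esterification above control, so recovery must be measured in lysates mixed with cholesterol-rich micelles. Her instrument measures the drug itself. No esterification reaction contributes to that signal, so extra substrate cannot inflate it.

**3. How should she obtain the answer?**

She should fit C(t) = C₀ × exp(−kt) and report ln(2)/k with a confidence interval. If the residuals indicate a plateau or second phase, she should include it and read the 50% crossing from that curve. The result describes the loss of cell-associated compound.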